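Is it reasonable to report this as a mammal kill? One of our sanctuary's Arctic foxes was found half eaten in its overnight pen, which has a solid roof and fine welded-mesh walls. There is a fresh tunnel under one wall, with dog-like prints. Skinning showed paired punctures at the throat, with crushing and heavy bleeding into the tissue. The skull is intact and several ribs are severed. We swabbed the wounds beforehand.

Yes, report it as a mammal kill.

A half-eaten fox with a whole skull and severed ribs can mislead you where eagles can reach it. Feeding birds remove talon wounds and can cut through ribs, so feathers that the fox bit from its attacker may be the only clue left. That is when the diagnosis can hinge on searching the mouth. Your fox died under a solid roof, behind fine mesh, where an eagle could not have struck it.

The ordinary reading of the wounds therefore applies. Bleeding into the surrounding tissue shows that the throat injury happened in life, and paired punctures with crushing are what canine teeth produce. The tunnel and prints agree with that.

Photograph the punctures and prints beside a scale, measure the spacing between the canine marks, and send off your swabs if you need the species. Spacing overlaps among carnivores, so use it only as a guide to size. Base the report on the throat wounds, since the ribs may just reflect feeding. Then fill the tunnel and bury a mesh apron before using the pen again.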